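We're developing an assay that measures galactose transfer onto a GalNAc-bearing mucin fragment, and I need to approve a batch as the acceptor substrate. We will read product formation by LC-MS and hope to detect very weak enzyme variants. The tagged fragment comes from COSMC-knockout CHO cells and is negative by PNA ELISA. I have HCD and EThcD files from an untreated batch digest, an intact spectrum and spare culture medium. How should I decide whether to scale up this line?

Most people would first search for Tn, see good coverage and approve the batch. That search cannot reveal whether your substrate already contains core 1, the very product you plan to measure. Your cells lack the COSMC chaperone but still carry the synthase gene, and MS can find minor core 1 in material that PNA scores as negative. Even a trace could be mistaken for a weak variant's activity.

The evidence is limited and varies from lab to lab, so establish what your batch contains.

1. Confirm from the cell records that only COSMC was disrupted. If so, anticipate predominantly Tn, perhaps with some core 1. Residual folding of the synthase is a plausible but unproven cause.

2. Find out how the analyzed sample was isolated. If it went over VVA, which favors Tn, repurify your spare medium using the tag or Jacalin, which binds both glycans, and rerun it.

3. Put Hex1HexNAc1 (+365.1322 Da) beside HexNAc (+203.0794 Da) in the variable serine/threonine modifications at the outset. This is the decisive step. Let one peptide carry both, up to its full number of sites.

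4. Inspect the spectra for sialic acid ions at m/z 274.092 or 292.103. Where present, extend the search by 291.0954 Da for each NeuAc.

5. Support each core 1 match with the 366.140 oxonium ion and a 162.0528 Da precursor shift from the all-Tn species. Use EThcD for placement, as mass alone cannot separate galactosylated core 3 from core 1 with a neighboring Tn. Label uncertain positions ambiguous.

6. Review both the intact and peptide data for hexose additions you have not explained. Any percentage will be rough, because ionization depends on glycoform.

If your assay tolerates the background you find, scale up and run a no-enzyme blank for every batch. If the acceptor must start without core 1, move production to a C1GALT1 knockout and qualify that material the same way.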